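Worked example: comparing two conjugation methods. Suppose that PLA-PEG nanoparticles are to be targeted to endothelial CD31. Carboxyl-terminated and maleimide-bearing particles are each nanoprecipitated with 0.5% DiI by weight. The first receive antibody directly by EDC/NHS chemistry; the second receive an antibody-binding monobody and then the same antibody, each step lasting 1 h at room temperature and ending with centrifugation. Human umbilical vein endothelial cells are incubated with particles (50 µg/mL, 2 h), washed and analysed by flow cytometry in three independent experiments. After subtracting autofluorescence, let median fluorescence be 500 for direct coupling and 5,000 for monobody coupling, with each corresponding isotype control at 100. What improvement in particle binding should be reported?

An antibody meeting an EDC/NHS-activated particle is fixed through whichever amine reacts first, often leaving its binding sites poorly exposed, while the activated esters steadily hydrolyse. An antibody meeting the monobody is captured through a defined site and is more likely to remain available to CD31. A large binding advantage is therefore plausible.

The dye passes through different preparations too, so the particles could differ in brightness, size or charge. However, DiI is very hydrophobic, enters both formulations at the same loading, and should largely remain with the polymer through hour-long aqueous incubations and centrifugation. To explain the result, monobody particles would need to be roughly twelve times brighter or inherently more adherent. Either should also raise their isotype signal, yet both controls read 100 above autofluorescence. Modest differences could shift the exact ratio, and fluorescence per milligram and particle sizing would refine it, but they are unlikely to account for the effect.

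During the two hours with cells, the particle encounters abundant CD31, attaches through multiple antibodies and may be internalised. Some noncovalently held antibody could dissociate, but that would tend to reduce the monobody advantage. Washing removes free particles, while both surface-bound and internalised ones contribute to the measurement. The low isotype signals also argue against substantial nonspecific dye transfer.

Subtracting the matched controls gives 400 for direct coupling and 4,900 for monobody coupling. The result should be reported as about a 12-fold improvement in CD31-specific particle binding, measured as cell-associated fluorescence including any uptake, or tenfold before isotype subtraction. This compares the two methods as a whole, without separating better antibody orientation from greater antibody loading.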